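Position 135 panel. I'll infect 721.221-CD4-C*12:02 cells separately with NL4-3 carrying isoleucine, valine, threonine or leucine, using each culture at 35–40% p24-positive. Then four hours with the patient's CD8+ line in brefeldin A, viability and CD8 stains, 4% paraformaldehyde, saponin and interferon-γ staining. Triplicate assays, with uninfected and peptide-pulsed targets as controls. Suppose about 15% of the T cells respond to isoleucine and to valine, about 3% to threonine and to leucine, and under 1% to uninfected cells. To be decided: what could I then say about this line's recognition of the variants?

Your signal begins with infected targets, so the first thing that could mislead you is a virus that simply supplies fewer of them. You've matched the cultures at 35–40% p24-positive, though, which allows only about a 1.14-fold difference against a fivefold difference in response. Antigen per infected cell could vary somewhat, but with a common NL4-3 backbone there is little reason to expect a gap that large.

The protein must then be cleaved, and the peptide transported, loaded onto C*12:02 and recognised by the T-cell receptor. Threonine or leucine could cause a loss at any of those steps. Each would be a real reduction in recognition of infected cells, so this limits only what you can say about mechanism. Titrating the variant peptides on pulsed targets would help separate processing from binding or receptor effects.

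Finally, brefeldin A keeps interferon-γ inside the T cells but also stops new peptide–HLA complexes from reaching the target surface. Your targets are already infected and displaying antigen, and the assay lasts only four hours, so this should at most modestly accentuate differences in complex stability. Fixation retains the cytokine during saponin treatment, and the viability and CD8 gates exclude dead cells and targets equally for all variants.

You could say that this line recognises cells infected with the isoleucine and valine viruses about equally, and those with threonine or leucine much less well, with roughly 80–85% fewer cells responding after background subtraction. Since 3% exceeds the uninfected background, recognition is reduced but still detectable. That is consistent with partial escape from this line by the threonine and leucine variants.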